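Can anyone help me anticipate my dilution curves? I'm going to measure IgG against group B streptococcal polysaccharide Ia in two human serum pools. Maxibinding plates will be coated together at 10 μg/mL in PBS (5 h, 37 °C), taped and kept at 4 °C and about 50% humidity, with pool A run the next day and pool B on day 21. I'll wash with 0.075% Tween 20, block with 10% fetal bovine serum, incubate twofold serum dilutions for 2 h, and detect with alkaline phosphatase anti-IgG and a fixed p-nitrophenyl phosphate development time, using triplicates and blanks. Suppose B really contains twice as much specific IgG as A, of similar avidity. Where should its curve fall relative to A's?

The signal begins with polysaccharide adsorbed to the well. An acidic polysaccharide adsorbs less efficiently than most proteins, so much of the 10 μg/mL will be discarded at washing. However, the plates are coated together and washed alike, so that loss affects both pools equally. Provided A titrates clearly above the blanks, it limits sensitivity without changing the relative positions of the curves.

Storage is the main step that differs, and the coating could in principle detach or degrade over three weeks. Type Ia polysaccharide has no protein fold to lose, and its most vulnerable feature, the terminal sialic acid, is removed mainly by acid, heat or sialidase. Neutral PBS at 4 °C in a clean, taped plate supplies none of these. Tape limits evaporation, and the detergent and serum that might displace antigen arrive only on the assay day. Erasing a twofold antibody difference would require roughly halving the response in the rising part of the curve, which is much more deterioration than these conditions are likely to cause.

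Captured IgG is then converted into colour through the conjugate and substrate. Because the pools are run on different days, enzyme activity could differ. With the same reagents, temperature and development time, a rough drift of 10–20% might blur the exact ratio but would not hide a doubling. With similar avidity, equal concentrations of specific IgG should therefore give about equal absorbance.

Pool B's curve should run approximately parallel to A's, displaced by one twofold step toward greater dilution, or about 0.3 log units. B at 1:800 should read about the same as A at 1:400. At equal dilution, B will give nearly twice the blank-corrected absorbance only in the low, proportional region, and the curves will converge at saturation and at background.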